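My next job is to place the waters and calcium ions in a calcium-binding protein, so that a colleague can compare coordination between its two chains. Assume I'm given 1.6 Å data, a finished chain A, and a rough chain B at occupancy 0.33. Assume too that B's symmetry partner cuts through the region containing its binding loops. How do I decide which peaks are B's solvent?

B's partner runs through the very loops I care about. Both are at one-third strength, so an apparent water could be the partner's carbonyl oxygen. I need B right before adding solvent.

Once I've excluded twinning, mistaken symmetry and superlattice spots, I'll triple an axis that packs without clashes, say a. That cell gets three translated copies of A and one B, all at full occupancy. I'll reindex as (3h, k, l) and extend the free-R flags to unmeasured reflections, keeping the old assignments. REFMAC5 then supplies those reflections from my model, and the two densities come apart.

That should ease rebuilding, but it gives me no new measurements, and an ion I add will contribute to its own density. Difference peaks will still repeat every original cell, so I'll assign them by coordination distances and hydrogen bonds. Each round needs fresh A copies, noncrystallographic restraints and careful geometry and rotamer checks.

Then I'll collapse the cell, drop duplicates, set B and its solvent to 0.33, and refine against the original data. My colleague gets only the sites that hold up there.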